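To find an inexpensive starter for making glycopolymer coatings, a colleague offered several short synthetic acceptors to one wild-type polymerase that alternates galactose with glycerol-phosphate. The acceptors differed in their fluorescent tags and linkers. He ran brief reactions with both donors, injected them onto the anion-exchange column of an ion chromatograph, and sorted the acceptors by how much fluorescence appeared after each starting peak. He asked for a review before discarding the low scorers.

He should keep them all for now, because his score can miss usable acceptors. Galactose makes a short chain elute sooner, and glycerol-phosphate makes it elute later. Five or more full repeats can thus add charge with almost no net shift, and some extended acceptors even emerge early. A shallower gradient may not help. The evidence comes from one polymer family on one column type, so he should measure the blind range on his own instrument and judge short extensions by electrophoresis.

1. Prepare short standards by alternating single transfers, using mutants with one working transferase domain and filtering out enzyme between steps. Confirm that they separate from acceptor on a 25% polyacrylamide gel, and inject them to see which lengths his column hides.
2. Set up reactions with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, adjusting from a time course with a known good acceptor. Keep enzyme low, because it can start chains unaided.
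3. Include no-enzyme and single-donor controls for every candidate, a no-acceptor control, and wild type with the known good acceptor.
4. Quench, add an equal volume of 2 M sucrose, and run the 25% gel. Place each reaction beside its own unreacted acceptor, since both tag and charge affect mobility.
5. Image the tags if possible, then stain with Alcian blue and silver. Staining is the established readout but may miss very short chains. Fluorescence should help reveal those and exclude untagged polymer.
6. Accept candidates that give an acceptor-dependent ladder or smear distinct from their unreacted and single-transfer controls.
7. Return to the column for uncertain cases. Supply only the donor that the acceptor's end requires, expecting an earlier peak for galactose or a later one for glycerol-phosphate. This establishes one transfer only. To test polymerization, incubate overnight with a hundredfold excess of both donors and look for late polymer.

A stationary peak with both donors present is never sufficient reason to discard an acceptor.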